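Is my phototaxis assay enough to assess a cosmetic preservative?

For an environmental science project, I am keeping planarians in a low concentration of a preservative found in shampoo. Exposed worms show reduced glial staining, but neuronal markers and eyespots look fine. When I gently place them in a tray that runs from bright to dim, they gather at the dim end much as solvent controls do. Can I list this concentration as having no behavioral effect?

So far, you can say that only about rested worms. Planarians short of glia may pass an ordinary light test, then lag or fail after a long spell of stimulation that healthy animals handle easily. Poor clearance of neurotransmitters is one possible explanation, though it is untested.

Measure both groups on either side of such a spell. Start them mid-tray and note their positions every minute for five minutes. Next, put matched dishes on an orbital shaker for a full 20 minutes at 50 to 100 rpm, lit directly by an LED 25 to 30 centimeters away. A quick swirl may miss the effect. Verify that the water stays at the same temperature and that spare controls still navigate normally. Return the worms to the tray promptly, and count even those that never finish.

Scoring dimmer positions higher, take after minus before for each group, then exposed minus control. A negative answer suggests hidden impairment.

This approach rests on limited gene knockdown evidence, so repeat it across batches. Partial depletion may produce less impairment, and your preservative could also harm muscle or cilia, so inspect speed and heading.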